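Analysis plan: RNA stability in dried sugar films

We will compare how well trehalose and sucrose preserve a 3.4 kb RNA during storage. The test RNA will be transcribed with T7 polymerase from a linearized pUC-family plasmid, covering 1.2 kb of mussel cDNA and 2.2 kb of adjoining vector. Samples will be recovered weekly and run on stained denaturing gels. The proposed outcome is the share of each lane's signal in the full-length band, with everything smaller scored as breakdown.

The template will be redesigned before storage begins. The proposed vector stretch is likely to include the pUC origin, where about half of T7 polymerases can terminate. Those short transcripts would be scored as breakdown despite being present from the start, and more complete linearization would not remove them.

We will measure the distance along the direction of transcription from the start site to the origin's near boundary. If it is below 3.4 kb, we will add enough mussel DNA to cover the difference and end the template before that boundary. We will confirm that it has a single T7 promoter.

A DNase-treated pilot must give one band on a denaturing gel. This check is necessary because added DNA may contain stops, and termination in the origin is not well characterized across orientations and conditions.

If a discrete short band appears, we will locate its endpoint on the map and calculate p = S/(S + F), where S and F are the short and full-length intensities divided by their lengths. Should further redesign be impractical, we will prepare extra RNA and gel-purify it.

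Stability will then be reported as the full-length share relative to day zero for each sugar.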